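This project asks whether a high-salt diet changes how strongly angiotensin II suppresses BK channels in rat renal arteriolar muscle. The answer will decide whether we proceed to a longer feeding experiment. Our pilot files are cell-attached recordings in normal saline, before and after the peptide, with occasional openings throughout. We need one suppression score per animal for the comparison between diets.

Scores will come from new recordings, because the peptide's calcium rise activates BK channels and could conceal suppression under either diet. Cells bathed in 1.8 mM calcium will receive 1 µM ionomycin until activity plateaus, followed by angiotensin II with ionomycin continued. This fixes calcium high, supplies openings to suppress, and supports calcium-dependent signaling that chelation might disable.

Using mean open-channel number (NPo), we will average 1 − NPo(both drugs)/NPo(ionomycin) within each animal. Since prior evidence is limited, both groups will have calcium imaging to exclude further rises and vehicle controls for rundown. Conclusions will apply to imposed high calcium.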